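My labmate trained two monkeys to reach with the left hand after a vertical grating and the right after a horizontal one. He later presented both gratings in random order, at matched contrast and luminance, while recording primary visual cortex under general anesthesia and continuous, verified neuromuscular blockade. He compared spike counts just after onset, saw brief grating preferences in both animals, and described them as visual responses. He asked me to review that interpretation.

The interpretation is sound. Brief tuning after a cue becomes ambiguous when an awake animal can make instruction-specific movements too small to trip a stillness threshold. In that case, one first tries decoding the instruction from each animal's residual motion.

These recordings were made under anesthesia and blockade, so the monkeys were neither attempting reaches nor able to twitch in response to the gratings. Motion decoding would add nothing. He should keep his comparison of baseline-subtracted spike counts and report the preferences, with confidence intervals, as visual responses.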